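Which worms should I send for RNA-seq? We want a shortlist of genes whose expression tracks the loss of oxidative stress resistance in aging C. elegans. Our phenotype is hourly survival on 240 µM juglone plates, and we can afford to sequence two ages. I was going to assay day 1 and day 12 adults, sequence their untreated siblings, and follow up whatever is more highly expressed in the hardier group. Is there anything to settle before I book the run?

Run a survival time course first, then sequence the age at which resistance peaks and an old age. On acute juglone, resistance can climb until about day 3 before falling, and day 1 adults can die sooner than day 12 adults. Your hardier group might therefore be the old one, and your shortlist would miss the decline you want to explain.

Here is how to choose the pair.

1. Write a separate prediction for each assay. For juglone, pencil in day 3 first, day 12 second and day 1 last. For plates at 37°C, expect early adults to beat old ones.
2. Raise staggered cohorts that reach days 1, 3, 5, 8 and 12 together. Log hours since the final molt, since juglone survival can already be better on day 2.
3. Use 25 µM FUdR from adulthood so that internal hatching does not selectively kill reproductive worms. Repeat the early juglone and heat comparisons without it, because FUdR can improve heat survival.
4. Expose every age on one fresh plate batch and score hourly, with at least three biological replicates of twenty worms per age.
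5. Alongside, run heat, which requires no uptake, and 2–4 mM paraquat, scored daily. If old worms beat day 1 worms only on juglone, treat that reversal as assay-specific.

Rerun any odd ranking before spending the sequencing budget. Young worms might take in more juglone, and pumping counts and dye permeability would offer clues, but that explanation is untested. An early rise can also reflect real defenses, as it appears to in severe peroxide, where it persists with impaired feeding. When you reach the expression data, remember that stronger stress-gene induction does not guarantee longer survival.

The juglone reversal rests on one laboratory's work, and labs disagree about early trends, so let your own pilot pick the ages.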